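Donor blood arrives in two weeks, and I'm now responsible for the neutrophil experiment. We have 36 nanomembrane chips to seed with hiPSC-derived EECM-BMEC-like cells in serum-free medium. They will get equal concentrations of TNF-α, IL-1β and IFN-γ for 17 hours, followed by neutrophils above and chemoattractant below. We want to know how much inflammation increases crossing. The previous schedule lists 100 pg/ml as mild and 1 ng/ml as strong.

Both of those doses are likely to leave holes. These monolayers shed cells at 50 to 100 pg/ml each, and even 25 disrupts most of them. Large openings could flatten my chemoattractant gradient, so the counts would say little about migration through endothelium. I shouldn't need much cytokine anyway, since as little as 1 pg/ml can raise crossing substantially.

I'll spend half the chips beforehand on 0, 1, 10, 25, 50 and 100 pg/ml, dosed from the top as in the real run. At 17 hours, my first job is to search every membrane completely in live phase contrast and size any gaps against one cell. After that come a one-hour lucifer yellow test, ICAM-1 normalized to same-day controls, and nuclear counts. Any chip too ragged to test gets recorded as damaged.

My provisional choice is 10 pg/ml, which should activate the layer and leave it tight or slightly leaky. These thresholds derive from a single stem cell line, so if ours shows large gaps there, I'll go lower.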